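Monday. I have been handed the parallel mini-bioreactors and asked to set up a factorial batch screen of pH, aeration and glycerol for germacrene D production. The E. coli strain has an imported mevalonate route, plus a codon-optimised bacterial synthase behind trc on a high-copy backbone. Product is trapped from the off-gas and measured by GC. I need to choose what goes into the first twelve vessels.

I should settle the synthase promoter first, or I may spend twelve vessels tuning cells that are short of their last enzyme. Better aeration won't fix trc making too little synthase for the incoming farnesyl diphosphate.

I'll reclone the gene under T7 on a ColE1-type backbone, use a DE3 host, and hold the mevalonate genes at moderate expression with lacUV5 on p15A. My opening run will set that against trc in an otherwise identical strain. Output could triple or barely move, depending on the enzyme. The factorial gets whichever performs better.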